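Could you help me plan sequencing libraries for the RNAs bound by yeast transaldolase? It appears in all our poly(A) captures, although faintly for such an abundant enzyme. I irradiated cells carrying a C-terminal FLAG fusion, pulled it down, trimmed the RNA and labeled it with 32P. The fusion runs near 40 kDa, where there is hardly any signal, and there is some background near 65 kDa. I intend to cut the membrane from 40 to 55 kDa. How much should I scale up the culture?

The usual approach is to cut at and just above the expected mass, which assumes that all copies of the enzyme bind RNA equally. Weak capture can also come from a rare form that binds well and runs elsewhere. If your 65 kDa signal is such a form, your cut would discard its RNA at any culture size. Settle that first.

1. Run inputs and pulldowns washed in 1 M NaCl from tagged cells with and without UV, an untagged strain and a known binder.

2. Image the entire membrane, then probe it for FLAG, including long exposures. This is the decisive comparison: does a minor FLAG band coincide with the 65 kDa label, or any other label? Both signals must be missing from the untagged strain. Unmatched label may belong to a partner.

3. Check that position without UV. An unlabeled FLAG band means crosslinked RNA does not explain the shift. If the band requires UV, titrate the RNase and consider an RNA adduct or crosslinked partner.

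4. Exclude cleavage after lysis, since presence without UV does not prove presence in cells. See whether the band grows as lysate stands, weakens with protease inhibitors or vanishes with an N-terminal tag. This matters most for anything below 40 kDa.

5. Divide each band's background-subtracted radioactivity by its own unsaturated FLAG signal. Estimate its cellular share from the input, as pulldown may enrich it.

6. If any condition improves capture, check that the minor band and its label rise together there.

If the upper species passes, excise it as its own library, and use denaturing repurification and mass spectrometry to identify it and exclude a partner. Binding through a minor form has been seen for just one protein, so these checks matter. Keep a separate main-band slice too, because its RNA may simply label poorly. Then decide on scale.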